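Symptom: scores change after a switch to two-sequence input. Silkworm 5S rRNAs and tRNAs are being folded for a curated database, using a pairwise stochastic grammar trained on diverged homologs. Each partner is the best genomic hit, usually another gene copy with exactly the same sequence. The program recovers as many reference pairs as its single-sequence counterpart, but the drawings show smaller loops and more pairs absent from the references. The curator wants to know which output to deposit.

Likely cause: Identical partners can make this kind of grammar overcall. It appears to learn that conserved positions tend to pair, and exact gene copies are conserved in loops too. Positive predictive value (PPV) may fall by up to about ten points while sensitivity stays put.

Diagnosis: With both grammars trained on the same structures, fold known targets alone and against themselves. Calculate sensitivity as correct/reference pairs and PPV as correct/predicted pairs. Sensitivity divided by PPV gives predicted pairs per reference pair. A rise in that ratio with flat sensitivity indicates overcalling. If sensitivity drops sharply, inspect the implementation instead.

The conservation explanation is not firmly established, so also calculate this from your emission parameters:

P(base pair unchanged) / [P(first unpaired base unchanged) × P(second unpaired base unchanged)]

A value above one suggests that identity encourages pairing, although transitions also matter.

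Remedy: Replace best hits with homologs of about 55–80% identity. Where only exact copies exist, deposit the single-sequence prediction. Nearly identical copies may carry a similar penalty, though that is an extrapolation.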